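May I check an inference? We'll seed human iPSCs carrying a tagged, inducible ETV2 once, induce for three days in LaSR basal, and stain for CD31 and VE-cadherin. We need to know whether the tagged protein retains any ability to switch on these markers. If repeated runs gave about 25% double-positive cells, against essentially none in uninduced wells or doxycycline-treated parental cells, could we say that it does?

A modest score from a single culture routine can understate what a factor can do. For reasons still unknown, ETV2 can convert far more cells in plain DMEM/F12 than in your medium, and SOX17 can gain greatly from replating. That causes trouble when the score is used to rank or reject a factor.

Your question, however, is whether any activity remains. The medium may well depress your percentage, but a higher figure elsewhere would give the same answer, and your controls tie the markers to the induced protein. So yes, you could. Run it as planned, and report that tagged ETV2 induces both markers under the stated conditions.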